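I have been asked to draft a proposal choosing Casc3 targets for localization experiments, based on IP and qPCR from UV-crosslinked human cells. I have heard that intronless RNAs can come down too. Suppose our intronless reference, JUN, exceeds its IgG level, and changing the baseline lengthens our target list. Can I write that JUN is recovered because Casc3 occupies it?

I can offer that only as the likeliest reading, since passing contacts or overlooked splicing could also yield crosslinks. I can say outright that Casc3 crosslinks to human intronless RNAs as a group above controls, and that an enriched reference deflates target enrichment by roughly its own fold enrichment.

Labs get differing results, so I will confirm JUN's excess over matched IgG across replicates and see whether depleting Casc3 lowers it. If both hold, I will write "likely reflects low-level occupancy" and first try selecting targets against their own IgG recoveries.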